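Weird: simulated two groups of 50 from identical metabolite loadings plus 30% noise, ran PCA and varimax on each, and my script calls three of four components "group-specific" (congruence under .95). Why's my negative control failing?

Most likely your test is at fault. Each PCA absorbs its own group's noise, so identical loadings often miss .95 even after alignment. Check in this order:

1. Match components before scoring, because order and sign are arbitrary. Use the Hungarian algorithm on absolute congruence.
2. Procrustes-rotate one group's loadings onto the other's. If congruence jumps, varimax just chose different axes within the same space.
3. Rerun with 5,000 per group. Congruence should approach 1. Otherwise, look for a bug or more components extracted than simulated.

Then standardise within groups and fit both jointly (common and cluster-specific simultaneous component analysis), forcing zero to four components to share loadings. Here, sharing all four should cost little explained variance. Reliability with only two groups is uncertain, so calibrate that cost on about 1,000 null simulations and check that a planted difference is detected.

If you keep congruence, replace .95 with the fifth percentile of each null run's lowest value. For real data, centre within groups and permute the labels. If that null is very wide, retain fewer components or add samples.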